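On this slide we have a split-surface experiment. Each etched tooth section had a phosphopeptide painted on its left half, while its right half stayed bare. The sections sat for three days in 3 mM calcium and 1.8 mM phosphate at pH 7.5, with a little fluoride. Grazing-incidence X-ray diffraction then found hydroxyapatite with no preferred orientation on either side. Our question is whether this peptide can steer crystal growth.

Look at those concentrations: at that pH, the bath is heavily supersaturated. Crystals probably form on their own and blanket both halves, so even a good template can look useless, fluoride notwithstanding. Pairing the halves cannot rescue you, because they share the bath. Before dismissing the peptide, put new sections in artificial saliva, change it daily, and wait about six days. Then compare orientation again, and check in cross-section that aligned crystals grow out of the enamel. The evidence for that schedule is narrow, so sample midway too and adjust.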